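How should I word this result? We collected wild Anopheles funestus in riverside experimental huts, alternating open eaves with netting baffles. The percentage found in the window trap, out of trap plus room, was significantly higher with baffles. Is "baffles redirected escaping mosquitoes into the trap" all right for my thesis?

That sentence could claim extra captures that never occurred. The percentage can gain around 20 points with a flat or falling trap catch if fewer mosquitoes are found in the room.

Compare trap, room and total counts per hut-night first, using baffled-to-open ratios with confidence intervals. If trap numbers rose and the total held, redirection is plausible. If only room numbers fell, write "fewer were found in the room, possibly through restricted entry, with no demonstrated increase in capture." Reports differ between labs, so check which pattern your huts show.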